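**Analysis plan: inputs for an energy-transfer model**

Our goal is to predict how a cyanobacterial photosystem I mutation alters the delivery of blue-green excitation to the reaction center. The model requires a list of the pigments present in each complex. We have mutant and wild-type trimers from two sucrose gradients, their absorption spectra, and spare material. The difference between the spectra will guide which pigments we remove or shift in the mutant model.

We will fix the pigment list only after testing which spectral differences withstand further purification. Unequal carryover of loose carotenoid can look like altered occupancy at 350–520 nm. Fitting it directly could make us delete an energy donor that is still present, biasing every later prediction.

Both samples will be diluted twofold without sucrose and rerun simultaneously on 10–30% sucrose gradients containing 0.05% dodecyl maltoside. We will rescan the trimers under the original conditions. At each stage, baseline-corrected spectra will be divided by their 550–750 nm areas and multiplied by their chlorophyll counts before wild type is subtracted from mutant.

Comparing the stages will determine the inputs:

- Carotenoid features that disappear with no change in the red will be excluded.
- Features that merely weaken will trigger another gradient, since three may be insufficient.
- Changes in the chlorophyll difference will pause modeling while we check for damage or free chlorophyll.
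- Unchanged features larger than wild-type preparation scatter will become candidates, with carotenoid assignments checked by pigment analysis after repurification.

We will report both stages, because repurification could also remove a weakly bound pigment that has a real function.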